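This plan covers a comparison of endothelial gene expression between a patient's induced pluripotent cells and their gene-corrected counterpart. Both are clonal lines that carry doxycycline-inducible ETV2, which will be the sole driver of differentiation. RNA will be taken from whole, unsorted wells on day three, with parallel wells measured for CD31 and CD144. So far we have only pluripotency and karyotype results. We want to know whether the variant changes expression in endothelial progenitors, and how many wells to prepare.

Both lines will be induced near confluence in plain, insulin-free DMEM/F12. Bulk RNA includes every unconverted cell, so unequal purity could be mistaken for an effect of the variant.

The medium is the main decision. Advanced DMEM/F12 with GlutaMAX and ascorbate, familiar from mesoderm protocols, can leave most cells unconverted when ETV2 acts alone. Staying in mTeSR can leave about a fifth. Insulin lowers purity and is present in both, so it cannot explain the gap between them. ITS and standard B-27 also contain it and are excluded.

1. Seed single cells on Matrigel in mTeSR with 10 µM Y-27632, starting at 2 million per well of a six-well plate.
2. Confirm near confluence after 24 hours, and rinse off the mTeSR.
3. Add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Renew it on each of the next two days.
4. At 72 hours, record whether the wells are uniformly cobblestone or contain colony-like aggregates, which suggest unconverted cells.
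5. Harvest with Accutase, count viable cells and measure the CD31+CD144+ fraction. We expect over 95%.
6. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Cell numbers fall in this medium, so it should be below one.
7. Calculate the wells required as target endothelial cells ÷ (yield × cells seeded per well), rounding up.

These expectations rest on very few lines. Before collecting RNA, we will run each clone at 1, 2 and 3 million cells per well on three independent occasions, then fix the density and acceptance limits. Low purity will prompt a check of the medium formulation and starting confluence before any biological interpretation.

Purity will be reported beside each expression result. Our conclusions will concern progenitors, because these two markers establish neither maturity nor function.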